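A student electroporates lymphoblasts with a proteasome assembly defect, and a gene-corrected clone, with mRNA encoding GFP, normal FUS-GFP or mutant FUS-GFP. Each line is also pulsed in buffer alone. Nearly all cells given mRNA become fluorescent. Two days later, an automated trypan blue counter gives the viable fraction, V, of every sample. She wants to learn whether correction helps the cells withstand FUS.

Question 1: What should she calculate first, and why?

Answer: She should find V(mRNA)/V(buffer pulse) for all three mRNAs within each line, after checking whether the pulse itself affects the lines unequally. Cells that clear proteins poorly may die from making GFP or normal FUS. Using either as the reference would then remove part of their vulnerability from the result.

Question 2: Suppose mutant over GFP were 0.8 in both lines. Would correction be ineffective?

Answer: That depends on the denominators, because V(mutant)/V(buffer) = [V(mutant)/V(GFP)] × [V(GFP)/V(buffer)]. If GFP hypothetically scored 0.6 in defective cells and 1.0 in corrected cells, overall survival would be 0.48 against 0.8. Identical ratios would have concealed a substantial rescue.

Question 3: What should she report?

Answer: If GFP scores near one in both lines, ratios to GFP are fine. Otherwise she should show every construct against the buffer pulse. A mutation-specific claim also needs mutant FUS to be worse than normal FUS. Evidence for control toxicity comes from a narrow setting, so her own controls must establish its presence and size.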